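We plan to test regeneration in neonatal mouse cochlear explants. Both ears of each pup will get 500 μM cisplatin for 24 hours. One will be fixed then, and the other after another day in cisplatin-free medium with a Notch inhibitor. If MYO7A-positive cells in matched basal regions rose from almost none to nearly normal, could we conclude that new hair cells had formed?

Variation between animals is the obvious worry, but your paired ears take care of that. What concerns me is using a protein's absence as proof of a cell's absence. Perturbed cells can stop displaying their identifying markers, as some brain microglia do, for unknown reasons, when they develop without the actin regulator Arp2/3. If your hair cells merely faded and recovered, you would credit the inhibitor with replacing cells that never left.

That is what to expect here. Your exposure makes MYO7A barely detectable, probably by inhibiting protein synthesis, while nearly all hair cells remain. Staining returns almost fully within a day of washout, without regeneration. Add a washout group without inhibitor, and stain every group with phalloidin and a nuclear dye. Count bundles or cuticular plates above intact nuclei, whatever their MYO7A, and establish real loss before claiming replacement.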